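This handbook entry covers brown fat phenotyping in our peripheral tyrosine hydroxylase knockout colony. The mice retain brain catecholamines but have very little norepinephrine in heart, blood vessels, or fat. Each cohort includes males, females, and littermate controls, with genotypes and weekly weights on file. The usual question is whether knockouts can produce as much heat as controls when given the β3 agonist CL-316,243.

**Do not anesthetize this line for the CL test.** Pentobarbital can make normal brown fat appear severely impaired, probably because the knockouts cannot overcome its depression of the heart and lungs. Matched doses and vehicle controls do not fix this. The evidence is sparse and the mechanism unconfirmed, so always check a deficit with steps 7 and 8.

1. Rear both genotypes near 30 °C from birth to assess capacity without cold recruitment. Housing at 22 °C produces real tissue differences that brief warming cannot erase.
2. Weigh the animals and record them awake, one per cage, at 33 °C for about 90 minutes. Warmth minimizes cold-driven heat production while they acclimate.
3. Inject saline, because handling alone raises energy expenditure (EE). Use pilot traces to set one recovery interval for all animals.
4. Administer CL subcutaneously at 1 mg/kg, and record for about three hours to capture the sustained response.
5. Calculate induced EE as the mean in a common window minus the settled baseline. Start with 40–180 minutes and confirm that neither injection spike contributes, since those reflect handling.
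6. Fit `induced EE ~ genotype * sex + body mass`. Compare within sexes, because a deficit may affect only one. Review activity, because movement also costs energy.
7. Test fresh, collagenase-digested brown fat in the respirometer, where it needs no blood supply. Obtain steady rates at baseline, then with 1.25 µM CL, 1 µM oligomycin, and 10 µM FCCP added successively. Run genotypes together and repeat in opposite chambers to cancel chamber bias.
8. Report basal and basal-normalized respiration with depot mass, UCP1, and respiratory chain proteins, because responsiveness alone does not describe the whole depot. When these are normal, investigate other causes for a low whole-animal response.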